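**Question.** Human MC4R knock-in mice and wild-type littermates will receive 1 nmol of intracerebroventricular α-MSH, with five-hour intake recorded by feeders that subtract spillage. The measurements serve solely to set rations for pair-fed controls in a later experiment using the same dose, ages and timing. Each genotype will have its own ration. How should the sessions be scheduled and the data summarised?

**Model answer.** Scattered food would ordinarily threaten an intake estimate, but these feeders already correct for it.

A subtler issue is the single large stimulus, which can push unequal systems to an equal plateau. In immunisation, similarly, a densely displayed chemical group favours its B cells so heavily that genetic effects on competition disappear. Here, 1 nmol may well conceal the knock-ins' lower sensitivity, which is evident near 40 pmol and gone by about 200 pmol.

Concealment matters only if someone draws a conclusion about sensitivity. The rations must match what treated mice eat at 1 nmol, and that amount is correct whether or not it lies on a plateau.

Keep the dose. Balance genotypes across nights, always inject two hours before darkness, and treat each mouse as one replicate. Use each genotype's mean five-hour intake, in grams, as its ration.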